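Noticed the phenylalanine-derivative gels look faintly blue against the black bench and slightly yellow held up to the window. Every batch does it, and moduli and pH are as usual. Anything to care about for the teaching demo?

There's nothing to worry about, as that's ordinary light scattering, often called the Tyndall effect. The fine gel fibres scatter blue light more strongly than red, so against the black bench you see the scattered blue, while against the window you see the transmitted light, which has lost some blue and looks yellowish. With every batch doing it and your moduli and pH unchanged, you can run the demo as planned.

It's worth showing the students, because much the same physics gives blue skies and red sunsets. Shine a white phone torch through a vial in a dim room and have them look from the side, then through the gel towards the light. A vial of water alongside makes a good control, showing that the colour comes from a network too fine to see directly.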